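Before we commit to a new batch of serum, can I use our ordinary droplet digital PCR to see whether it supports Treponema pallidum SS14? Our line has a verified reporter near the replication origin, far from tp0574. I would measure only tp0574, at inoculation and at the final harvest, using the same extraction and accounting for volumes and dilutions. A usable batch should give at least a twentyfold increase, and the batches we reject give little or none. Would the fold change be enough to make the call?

You are comparing one target with itself over time, and looking for a many-fold difference. That makes your usual calculation suitable.

The position of a reference matters when you divide one locus by another to count inserts. In SS14, a single copy near the origin comes out about a third to two-thirds high against tp0574, enough to confuse one copy with two. For that job you would use a neighboring gene and a wild-type baseline. Your reporter never enters this calculation, so there is no ratio between distant loci to inflate.

Whether that excess comes from partly copied chromosomes or from undercounting by the tp0574 assay, an error smaller than twofold cannot turn a stalled culture into a twentyfold increase, or make strong growth disappear.

Convert each reading to total tp0574 copies per culture, allowing for your volumes and dilutions, and divide the final total by the starting total. You need no second target. Run the assay as you described, and accept the serum if it supports the expected growth.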